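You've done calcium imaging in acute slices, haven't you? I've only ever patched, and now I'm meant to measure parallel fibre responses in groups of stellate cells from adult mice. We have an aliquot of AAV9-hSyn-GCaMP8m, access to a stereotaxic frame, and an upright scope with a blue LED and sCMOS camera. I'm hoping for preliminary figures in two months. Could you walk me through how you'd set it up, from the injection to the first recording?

I haven't done bench work myself, but your equipment suits this, and two months is realistic if you inject soon. Aim for sparse, local labelling, because hSyn can also label granule cells, whose parallel fibres would swamp your widefield signal.

Start with three or four mice, trying two dilutions, around 1 × 10¹² and 3 × 10¹² vg/mL. Target vermis lobule VI, roughly 7 mm behind bregma, using the visible folia and avoiding vessels. Inject 100 to 200 nL at two sites, 150 to 250 µm deep, at about 50 nL/min, and wait five minutes before withdrawing.

Slice the first mouse at the higher titre around day 5, and spread the rest over weeks one to three. Stellate cells can express from hSyn within days and, near a concentrated injection, die before the customary three weeks are up. Diluted GCaMP8m may allow much longer, so settle on the earliest time that gives good responses. If you see beaded axons or swollen somata, slice earlier, dilute further or record farther from the injection.

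Cut 250 to 300 µm coronal or horizontal slices to preserve the parallel fibres. For adults, NMDG cutting solution helps, with about ten minutes of recovery at 34°C and then an hour in holding ACSF. Record at around 32°C.

Use a GFP filter set and a 20× or 40× water objective, imaging at 50 to 100 Hz with binning and minimal light. Find small somata in the outer third of the molecular layer. Healthy cells are often dim, whereas bright, unchanging ones are usually damaged. Place an ACSF-filled pipette in the molecular layer 200 to 300 µm along the beam, and give ten 100 µs pulses at 50 to 100 Hz, increasing from about 10 µA. Collect five to ten trials, 30 seconds apart, triggering the camera and stimulator together. Calculate ΔF/F after subtracting local background.

Finish with NBQX (10 µM) and D-AP5 (50 µM). Synaptic responses should disappear, while signals from labelled fibres or directly stimulated cells persist. Also make a few cell-attached recordings while imaging, since stellate cells fire tonically and one extra spike may be invisible.

If fibre fluorescence dominates, try parasagittal slices with local stimulation, or move to Cre-dependent GCaMP in an interneuron line such as c-kit-Cre. While the virus expresses, practise adult slicing and find your stimulus settings by patching.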